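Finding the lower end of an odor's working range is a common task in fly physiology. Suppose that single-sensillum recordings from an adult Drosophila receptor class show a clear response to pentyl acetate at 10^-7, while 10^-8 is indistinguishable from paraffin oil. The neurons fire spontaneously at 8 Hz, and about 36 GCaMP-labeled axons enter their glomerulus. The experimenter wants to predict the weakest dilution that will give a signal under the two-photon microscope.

Carrying over the electrode threshold may set the limit too high. Each recording samples one neuron, whereas every imaging trial pools 36, so a few imaged flies contribute far more cells than a typical electrode series.

Treat the null as an upper bound, and choose a plausible rate increase, Δr, from its confidence interval and the dose-response curve. Then calculate d′ = Δr√N/σ, where N counts axons and σ is the trial-to-trial standard deviation of firing rate. For Poisson firing at rate r over a window T, σ = √(r/T). Assuming Δr = 1.5 Hz and T = 0.5 seconds, d′ is about 0.4 for one neuron and 2.3 for 36.

Predict a small signal at 10^-8. Measure ΔF/F across all labeled terminals together, average repeats within flies, and require a concentration-dependent response above oil. Correlated firing and optical noise reduce the gain, and direct evidence is limited, so bracket the threshold yourself.

When comparing treatments, retain spike dose-response curves, since terminal calcium does not always follow firing.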